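When odorant receptors in HEK293T cells are stimulated with vapor and read with the GloSensor cAMP reporter, thinning the medium weakens the response. It is tempting to remove most of the liquid so that odorant arrives faster, but in a 96-well plate, dropping from 50 to 20 µL costs about two thirds of the peak signal. The loss is similar for consensus OR5A2 with the musk ambrettolide and for OR9Q2 with p-cresol.

The cause is not established. A thin layer may let cells dry, or removing medium may dim the reporter by taking its substrate away. A weak response at low volume therefore need not mean poor odorant detection.

Keep the volume identical across compared wells and their blanks, since differences can masquerade as receptor effects. One way to run the assay is to load cells for two hours at 37 °C in CO2-independent medium containing 4% GloSensor reagent. Leave 50 µL in each well, place a 7 mm cotton ball above the liquid, and equilibrate for 20 minutes. Apply 150 µL of 100 µM aqueous odorant to the cotton, read every five seconds for an hour, and subtract the signal of unstimulated wells at each time point. In control wells, put forskolin on the cotton. It is nonvolatile, so a response means liquid is reaching the cells.

With other receptors, cell lines or live reporters, start at 50 µL too, as the precaution costs little. Whether more medium helps further is not established. If your design needs a thin layer, for example for very brief exposures, first compare vapor responses at 20 and 50 µL on one plate. In parallel wells, add forskolin directly, matching those final volumes and using the same final concentration. If both responses fall at 20 µL, suspect the cells or reporter. If only the vapor response falls, suspect delivery or the receptor. Use the thin layer if the vapor response holds.

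Removing medium is still fine when you immediately replace it with a full volume of odorant solution, as in liquid-phase endpoint luciferase assays, or just before lysis, when the response has already occurred.

For live vapor assays, leave 50 µL on the cells and hold that volume constant in every well.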